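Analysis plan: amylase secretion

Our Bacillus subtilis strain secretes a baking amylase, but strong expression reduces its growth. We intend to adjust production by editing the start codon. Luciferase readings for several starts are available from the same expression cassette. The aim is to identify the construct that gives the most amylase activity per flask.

We will randomize all three start positions on the amylase gene and screen its output directly. Luciferase values will not guide selection, because codon strengths can change severalfold and reorder between genes, even with matching upstream sequences and canonical starts. About 100 colonies from a balanced pool give a 99% chance of including one of any three acceptable codons. We will compare secreted activity and biomass with the parent, then sequence, reconstruct and reassay the leaders. The supporting evidence is limited to E. coli, so a first plate will check that Bacillus yields a useful range.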